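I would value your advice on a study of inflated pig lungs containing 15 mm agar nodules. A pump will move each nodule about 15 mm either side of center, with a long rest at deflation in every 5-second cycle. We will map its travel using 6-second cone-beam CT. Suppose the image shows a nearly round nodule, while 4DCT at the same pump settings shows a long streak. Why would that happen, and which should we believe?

Believe the 4DCT. In lung phantoms, fast scans of large, exhale-weighted motion can reduce the contourable envelope to almost the bare target, and your pig lungs may do likewise.

The combination of a short acquisition and briefly visited positions produces this effect. Those positions probably contribute too few projections, although that explanation is unconfirmed. Any sudden disappearance may reflect a fading tail crossing your contour threshold.

Rescan for about 60 seconds and compare with the 4DCT maximum intensity projection to see whether the streak returns in your preparation. Meanwhile, report the travel from 4DCT.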